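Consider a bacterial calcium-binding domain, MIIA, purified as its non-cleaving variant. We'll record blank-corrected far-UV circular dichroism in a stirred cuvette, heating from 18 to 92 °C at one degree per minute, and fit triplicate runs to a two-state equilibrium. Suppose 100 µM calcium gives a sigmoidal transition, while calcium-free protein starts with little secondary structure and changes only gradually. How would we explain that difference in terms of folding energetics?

Let's draw the two curves and ask what makes the signal. Far-UV CD reports the average conformation of the backbone. Calcium has no signal of its own, and the blank removes the buffer, so a sigmoid means the protein changes over a narrow temperature range. If calcium induced no structure, we would expect matching starting spectra and similar gradual slopes, because disordered chains shift their local conformations as they warm.

Could aggregation give us the sigmoid instead? Precipitation removes signal, and irreversible unfolding can make the midpoint depend on heating rate. To overturn our explanation, though, calcium would have to leave the chain unfolded and merely make it aggregate when hot. That is unlikely for a small, dilute domain at only 100 µM calcium, and the 18 °C spectra show whether structure exists before any heating. Some irreversibility after melting is more plausible, but it would affect the fitted numbers while leaving the contrast intact. We can watch the detector voltage for turbidity and cool and rescan before calling those numbers equilibrium values.

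Now let's write the energy balance. Folding costs chain entropy and crowds negatively charged calcium-binding groups together. Without calcium, the contacts gained cannot pay for that. With calcium, coordination and charge neutralization favour the folded state. For a rough illustration, one site with a 10 µM dissociation constant contributes RT ln(1 + 100/10), or about 6 kJ/mol.

So we explain the difference as folding coupled to calcium binding. With calcium, the unfolding free energy is positive at low temperature and crosses zero at the midpoint, with a substantial unfolding enthalpy making the transition steep. The fitted values include calcium release and apply at that calcium concentration. Without calcium, the disordered state is already favoured at 18 °C, so there is no cooperative fold to melt, and we should assign that curve no melting temperature or two-state enthalpy.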